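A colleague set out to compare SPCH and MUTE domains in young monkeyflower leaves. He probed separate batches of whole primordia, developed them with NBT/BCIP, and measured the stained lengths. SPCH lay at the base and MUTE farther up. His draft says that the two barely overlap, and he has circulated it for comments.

The claim rests on pale tissue above the SPCH zone, exactly where NBT/BCIP can miss scattered expressing cells and so understate overlap. That does not happen in every species, and the evidence is slim, so he should test it directly. Separate batches are fine, but he should detect each DIG probe with mouse anti-DIG, a peroxidase secondary and fluorescent tyramide, keeping sense controls blank. Two days in ClearSee plus 1% Calcofluor White should precede confocal imaging of the whole length. He can then redraw both domains from individual positive epidermal cells.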